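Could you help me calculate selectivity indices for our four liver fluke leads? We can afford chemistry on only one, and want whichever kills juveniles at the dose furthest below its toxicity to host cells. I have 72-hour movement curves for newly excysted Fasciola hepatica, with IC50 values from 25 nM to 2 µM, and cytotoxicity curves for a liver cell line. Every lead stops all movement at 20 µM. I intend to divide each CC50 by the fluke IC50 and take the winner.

Hold off on choosing, because that ratio measures selectivity for motility inhibition. Juveniles can lie motionless yet alive for days at about a thousand times a motility IC50, so your weakest inhibitor could be your best killer. Evidence for how often this happens is thin, so measure killing for each lead.

1. Run replicated dose series into the tens of micromolar, solubility permitting. Include solvent controls and 40 µM triclabendazole on a susceptible strain.
2. Read movement at 72 hours, then wash the same flukes three times in PBS at 37°C.
3. Stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in the dark.
4. Score green-only flukes as viable and red-only flukes as dead, listing ambiguous ones separately. Solvent controls should be green and triclabendazole controls red.
5. Calculate viability as 100 × viable / examined, fit an LC50, and rank by CC50 / LC50.

If a lead never kills half, report its LC50 as above the highest dose tested. Until then, the ranking for killing is not determined.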